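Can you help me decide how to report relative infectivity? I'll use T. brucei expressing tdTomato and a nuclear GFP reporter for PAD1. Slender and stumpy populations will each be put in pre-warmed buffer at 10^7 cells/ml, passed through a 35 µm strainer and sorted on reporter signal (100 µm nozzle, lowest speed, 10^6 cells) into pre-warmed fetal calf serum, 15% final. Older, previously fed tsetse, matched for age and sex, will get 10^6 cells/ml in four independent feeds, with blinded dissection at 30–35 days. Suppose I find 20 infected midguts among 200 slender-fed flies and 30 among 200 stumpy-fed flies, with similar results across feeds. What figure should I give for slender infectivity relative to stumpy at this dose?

Consider what a slender cell goes through. It waits in warm buffer, passes briefly through a wide, low-pressure nozzle and lands in serum, with the sort taking perhaps tens of minutes. It depends on continuous glycolysis, so the buffer needs glucose, but ordinary trypanosome buffers provide plenty for that time at your density. Sorting would have to selectively disable a substantial share of slender cells to distort the comparison, which is unlikely with this handling. Switching on PAD1 and becoming stumpy takes many hours, so promptly fed cells should still be slender when swallowed.

Each fly then takes roughly 20,000 cells in a 20 µl meal. At that dose, infection probably depends heavily on whether the older fly is susceptible, and even slight sorting impurity could supply some stumpy cells. That prevents you from converting the result into infectivity per cell, but you can still compare the populations as fed.

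Report 10% against 15%, giving a relative midgut infectivity of 0.67, with an approximate 95% confidence interval of 0.39 to 1.13. Describe the sorted slender population as about two-thirds as infective at 10^6 cells/ml in these flies, noting that the data are also compatible with equal infectivity.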